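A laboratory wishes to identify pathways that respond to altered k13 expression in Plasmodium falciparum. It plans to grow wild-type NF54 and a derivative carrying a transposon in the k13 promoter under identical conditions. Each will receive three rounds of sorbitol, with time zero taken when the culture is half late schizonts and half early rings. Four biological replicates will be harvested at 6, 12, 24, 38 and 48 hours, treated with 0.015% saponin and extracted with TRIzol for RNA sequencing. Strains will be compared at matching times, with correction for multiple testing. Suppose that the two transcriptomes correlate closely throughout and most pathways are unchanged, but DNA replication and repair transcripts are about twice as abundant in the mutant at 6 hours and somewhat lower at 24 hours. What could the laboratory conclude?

The laboratory could conclude that the k13 promoter mutant has a selective, stage-dependent change in DNA replication and repair transcripts, making these pathways good candidates for responding to altered k13 expression.

Because expression changes quickly through the cycle, it is reasonable to ask whether the mutant was simply harvested at a different developmental age. An offset large enough to double these transcripts would, however, move many other stage-regulated genes too. For example, a lagging culture with leftover schizonts at 6 hours would show a conspicuous excess of invasion transcripts, and a lag at 24 hours would shift the broad trophozoite metabolic programme. Instead, most pathways are unchanged and the transcriptomes agree closely throughout. Both strains were also synchronised alike and timed from the same developmental landmark, while four biological replicates guard against chance differences in staging.

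Timing is therefore a poor explanation for so selective a pattern. The finding to report is that replication and repair transcripts are about twofold higher in early mutant rings and modestly lower in trophozoites.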